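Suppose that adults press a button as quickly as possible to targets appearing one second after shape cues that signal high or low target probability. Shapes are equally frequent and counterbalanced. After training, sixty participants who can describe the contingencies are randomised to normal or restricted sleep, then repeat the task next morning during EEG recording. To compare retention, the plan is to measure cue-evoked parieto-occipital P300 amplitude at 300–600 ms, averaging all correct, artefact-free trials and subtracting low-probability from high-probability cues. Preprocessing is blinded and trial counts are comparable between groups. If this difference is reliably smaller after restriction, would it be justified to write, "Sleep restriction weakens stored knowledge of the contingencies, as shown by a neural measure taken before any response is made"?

The claim requires that a smaller P300 difference reflect weaker stored knowledge and nothing else that restriction changes. Equal frequency and counterbalancing remove cue rarity and shape as explanations. Randomisation guards against differences in initial learning, while blinding and comparable trial counts address biased processing. The window also closes 400 ms before the target, so the button press itself cannot explain the effect.

However, several steps lie between a stored contingency and a cue-evoked potential. The participant must attend to the shape, retrieve its meaning and use it to prepare. All of these precede the response, and all are measured while one group is still short of sleep.

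Keeping only correct trials would help if a correct response required processing the cue. Here it does not, because someone can ignore the shape and still press when the target appears. Such trials stay in the average and contribute no expected difference between cues if the P300 enhancement tracks trial-by-trial cue use, a point on which results differ between labs. For illustration, suppose intact knowledge produces a 4 µV difference whenever the cue is used. Using it on 90% of trials gives 3.6 µV, whereas using it on 60% gives 2.4 µV. A third of the effect disappears with identical knowledge, accuracy and trial counts.

Subtraction does not solve this, since it cancels only changes that add equally to both cues, and reduced attention scales the difference itself. Nor do the participants' earlier descriptions help, as they establish what was learned rather than what remained the next morning. Forgetting and reduced use of intact knowledge therefore predict the same result. They separate once alertness returns, when a storage deficit should persist and a temporary failure to use the cues should resolve.

The sentence is therefore not justified. The result would support "Sleep restriction reduced next-morning P300 differentiation between high- and low-probability cues." To make a claim about retention, both groups should be tested after recovery sleep, without intervening task exposure that could permit relearning, and should give untimed probability estimates for each shape before that recording.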